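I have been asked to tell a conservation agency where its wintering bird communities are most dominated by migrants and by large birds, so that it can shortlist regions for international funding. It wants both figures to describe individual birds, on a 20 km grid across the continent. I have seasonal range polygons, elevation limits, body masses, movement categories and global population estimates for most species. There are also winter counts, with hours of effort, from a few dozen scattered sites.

The shortlist will depend on two trait maps, and those depend heavily on how I weight species. My first thought was population divided by range area. But that gives a bird the same density everywhere, so a globally numerous species could dominate cells where it is scarce. Ignoring abundance only biases a mean if local abundance covaries with the trait, and for mass in winter birds it barely does. I would probably add more error than I removed. I will start by counting every species equally.

First, I will trim the winter ranges to each species' elevation limits and overlay them on an equal-area grid, keeping species without population estimates.

Next, I will log-transform mass. In a cell with S species, the mean is Σt/S, where t is log mass. The migrant share is the number of full migrants divided by S, with altitudinal migrants and nomads tallied separately.

Then I will check within each counted site whether log abundance correlates with log mass, and use analysis of variance for movement category. A strong relationship would warn me that I am underrepresenting the traits of common birds.

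For validation, I will hold out widely spaced sites and compute Σnt/Σn, where n is birds per hour, coding t as 1 or 0 for the migrant share. I will regress mapped on observed values and record R² and slope. Getting richness right would not be enough, since lists of equal length can contain different birds. Population weights get adopted for a metric only if they validate better, including on identical species sets.

Only then will I rank regions. Mapped gradients may be less than half as steep as real ones, so a fixed cutoff could miss deserving places. Support for this approach comes mostly from North American winter counts, which are themselves imperfect, so my own validation belongs in the report.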